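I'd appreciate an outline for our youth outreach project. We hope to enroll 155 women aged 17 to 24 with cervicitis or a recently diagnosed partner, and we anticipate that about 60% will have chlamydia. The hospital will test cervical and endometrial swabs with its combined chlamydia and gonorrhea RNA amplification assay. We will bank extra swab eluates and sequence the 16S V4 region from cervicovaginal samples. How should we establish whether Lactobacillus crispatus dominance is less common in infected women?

Settle who counts as uninfected before you look at L. crispatus. Among young, high-risk women tested with Aptima Combo 2, some who test negative carry chlamydial DNA that shows up in V4 reads. The evidence amounts to a handful of women, but copying the hospital's labels and writing off such reads as cross-talk risks leaving positives among your controls.

1. Enter the results for both sites and exclude equivocal cases.
2. Classify variants against RDP trainset 18, which resolves Chlamydia trachomatis, and retain its reads in every sample.
3. For test-negative women with those reads, extract DNA from the banked eluates and run triplicate chlamydial 16S rDNA qPCR. This is the deciding step, since sequencing cross-talk cannot reach a banked swab.
4. Relabel confirmed women as positive. Mark the others as discrepant and leave them negative.
5. Honor every positive hospital result, because cervicovaginal sequencing overlooks about two infections in five.

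Then compare the frequency of L. crispatus dominance, counting the qPCR-confirmed women with the chlamydia-positive group.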